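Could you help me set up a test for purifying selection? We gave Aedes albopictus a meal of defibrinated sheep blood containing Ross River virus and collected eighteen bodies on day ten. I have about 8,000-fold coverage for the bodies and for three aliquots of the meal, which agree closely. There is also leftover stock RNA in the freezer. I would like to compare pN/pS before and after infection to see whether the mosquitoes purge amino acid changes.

Your test depends on the input variants being real, so start there. Blood may oxidize guanine in viral RNA, producing rare G>U calls. Most would be scored as nonsynonymous, and their absence from bodies would mimic purging. Agreement among aliquots cannot exclude this, because a whole batch can share it.

1. Call each sample separately at equal depth, retaining rare variants.
2. Count all twelve substitution types in genome orientation, with G>U separate from C>A. Calculate each X>Y rate as Y bases at consensus X sites over total depth at those sites.
3. Compare meals with bodies. This matters most: rare G>U scattered along the genome and enriched only in meals suggests damage. The mechanism is inferred from little evidence, so leave comparable spectra alone.
4. If the meal is affected, sequence your stock RNA as the baseline. If that fails, exclude G>U in the affected frequency range from every sample and mark those calls uncertain.
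5. Calculate per-site diversity, 1 − Σp² over allele frequencies p, and pN/pS, both with and without G>U.

Dropping a substitution type shifts pN/pS by itself, so compare only identically treated samples. A decline seen only against an affected meal does not establish selection.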